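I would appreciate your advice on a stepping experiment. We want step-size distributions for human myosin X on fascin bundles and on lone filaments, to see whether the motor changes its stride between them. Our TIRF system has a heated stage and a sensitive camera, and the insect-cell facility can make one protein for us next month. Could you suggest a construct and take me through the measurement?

Use that slot for full-length human myosin X. Freshly diluted, it walks on both of your tracks and supplies enough runs for step analysis. You do not need to add cargo, activating lipid or a leucine zipper.

You may be advised otherwise, because the coiled-coil alone has a Kd of around 0.6 µM, which works out to about one molecule in fifty being paired at imaging concentration. The motor can also inhibit itself. Those facts sound decisive, but the runs occur nonetheless.

1. Ask for a monomeric mWasabi tag at the N-terminus and baculovirus co-expression with calmodulin.
2. Have the purified protein supplied at approximately 10 µM.
3. Make motility buffer with 50 mM KCl and 0.5 µM calmodulin at pH 7.0. Immobilize your tracks and set the stage to 30 °C before touching the motor.
4. Dilute to 7 nM, for example by adding 1 µL of stock to 1.43 mL of buffer, and fill the chamber straight away.
5. Begin with 1 mM ATP in the buffer. Runs should last a few seconds, covering about 2 µm on bundles and just short of 1 µm on lone filaments.
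6. Load new chambers with fresh dilutions at 2 µM ATP, which lengthens the pauses enough to separate steps.
7. Localize each moving spot frame by frame, measure the displacements between pauses, and build a histogram for each track.

Prompt loading is part of the working recipe, although its necessity is unproven. If you would like to prepare dilutions ahead, compare a fresh one with one held for 30–60 minutes. Use BSA-containing buffer and low-binding tubes for both, and count runs per micrometre of actin per minute in unbleached fields.

For protein that glides actin but never runs, the backup is residues 1–938, a flexible 19-residue linker and a leucine zipper, which takes similar steps on both tracks. Send the facility the full-length design first.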